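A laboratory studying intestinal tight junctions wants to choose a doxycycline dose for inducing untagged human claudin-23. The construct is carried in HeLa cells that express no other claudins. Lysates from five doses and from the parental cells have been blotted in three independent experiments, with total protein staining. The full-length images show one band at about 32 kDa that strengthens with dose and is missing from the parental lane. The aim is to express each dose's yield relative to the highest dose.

The calculation follows from how a band forms. Protein migrates as whatever species survives sample preparation, and antibody binding then produces a signal at that position. We must therefore establish where the target lies before converting signal to amount.

For a native claudin in epithelial cells, this can take extra work. Claudins assemble together, and some assemblies persist in SDS, which is probably why endogenous claudin-23 can run near 130 kDa in T84 cells. A transfected standard cannot locate such a band, and depletion is needed to identify it.

Here, the samples are themselves transfectants without other claudins. Their only band lies at the monomer position, responds to induction and is absent from parental cells. No position is being carried over to another cell type, so ordinary densitometry at 32 kDa is appropriate.

Within the linear range, the measured intensity is I = k × c × L + B. In this expression, c is claudin abundance per unit of protein, L is the amount loaded, B is background, and k is the detection factor for that blot. The background-corrected total protein signal, T, is proportional to L. It follows that N = (I − B)/T is proportional to c, and dividing by a reference on the same blot cancels the remaining constant.

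1. Select an unsaturated exposure, checking linearity with a lysate dilution series.
2. Measure the 32 kDa band with equal boxes and subtract local background.
3. Divide by the total protein signal of each lane to obtain N.
4. Calculate R = N(dose)/N(highest dose) within each blot.
5. Plot the mean and spread of R across the three experiments, and choose the dose giving the desired level.

Report the band as the claudin-23 monomer, stating the lysis, reduction and heating conditions used.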